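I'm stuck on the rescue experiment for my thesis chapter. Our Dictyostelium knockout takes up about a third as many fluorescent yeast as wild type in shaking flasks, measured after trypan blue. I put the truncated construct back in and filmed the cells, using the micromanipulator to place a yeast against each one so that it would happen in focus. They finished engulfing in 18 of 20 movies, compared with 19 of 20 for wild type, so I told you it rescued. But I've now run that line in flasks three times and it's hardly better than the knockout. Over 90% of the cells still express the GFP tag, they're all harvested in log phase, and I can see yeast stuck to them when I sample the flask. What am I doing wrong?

Probably nothing in the flasks. Placing a particle by pipette can hide an uptake defect, so judge rescue in suspension. My best bet is that the truncation only works with the help your movies provide: the cell is supported on glass, there is no shear, and the pipette holds the yeast against it. Since yeast stick in the flask, the likely defect lies between attachment and cup closure. To check, read flask samples with and without trypan blue, and compare the fraction of cell-associated yeast fluorescence that survives quenching in each line.

Film the knockout with the manipulator first. If it also finishes, the movies never tested rescue. Then compare all three lines for these causes:

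1. The cup needs the yeast held in place. A weakly gripping cup can push its target away. Withdraw the pipette at first contact, or let yeast settle unaided, and score every contact as engulfed, stalled or lost.
2. The cells need a surface or cannot tolerate shear. If unaided uptake works on glass, compare gentle tumbling with your usual shaking. Recovery points to shear, while continued failure suggests they need a surface.
3. Engulfment is slow. Time contact to closure in your existing movies, and sample flasks every 15 minutes for 90 minutes.

Include the full-length construct with the same tag and similar brightness. If it rescues in flasks, the deleted region matters, which is a good thesis result. If it fails too, move the tag and check an independent knockout clone.

For now, report that the truncated line completes assisted engulfment but does not restore uptake in suspension.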